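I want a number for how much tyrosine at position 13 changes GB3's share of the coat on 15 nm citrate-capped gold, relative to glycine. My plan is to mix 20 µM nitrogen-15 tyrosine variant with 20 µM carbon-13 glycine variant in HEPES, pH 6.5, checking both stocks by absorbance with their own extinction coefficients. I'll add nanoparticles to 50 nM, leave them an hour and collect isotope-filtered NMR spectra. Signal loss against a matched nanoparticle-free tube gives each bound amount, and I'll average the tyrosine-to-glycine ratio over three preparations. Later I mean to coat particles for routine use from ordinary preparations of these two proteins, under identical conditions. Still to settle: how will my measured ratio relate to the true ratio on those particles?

I need to find anything in the measurement that favours one variant and would be absent from the routine coating. The labels are the obvious candidates, since each is tied to one competitor. Nitrogen-15 adds roughly 1% to the mass and carbon-13 roughly 4%, but neither appreciably changes charge, shape or surface chemistry. Diffusion depends on size and shape, so even a coat determined by arrival rate should barely notice. A 10% bias would need a difference of about 0.25 kJ/mol in binding or its barrier, far more than I expect from these heavy-atom substitutions. The labels do affect NMR sensitivity and relaxation, but each protein is compared with itself in the reference tube, so those factors cancel.

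Next I ask whether lost signal really means bound protein. Protein on a 15 nm particle tumbles too slowly to give sharp peaks, but rapid exchange could also broaden the free signal, and tube walls could take some protein. GB3 forms a long-lived coat on citrate gold, so exchange should contribute little, and wall losses should be small and shared by the matched tube. HEPES and citrate may influence the competition, but they will be there in routine coating too.

Is the loss large enough to measure? Each particle offers about 700 nm², room for roughly 150–200 GB3 molecules, so 50 nM should remove around 8–10 µM of the 40 µM total. That is readily measurable and leaves both competitors in excess. A 1% intensity error would give roughly 5–7% error in the ratio if the shares are comparable, which is scatter without a preferred direction.

I therefore expect the measured tyrosine-to-glycine ratio to match the true ratio on the routinely coated particles within experimental error, with no isotope correction. I would keep the same concentrations, premixing, order of addition and one-hour incubation, because the ratio describes that particular competition.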